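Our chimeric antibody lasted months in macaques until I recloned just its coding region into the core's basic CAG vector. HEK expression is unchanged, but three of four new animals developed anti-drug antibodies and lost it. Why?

My best bet is that your old vector had something outside the coding region that limited immune responses, and it was left behind. The leading candidate is a set of miR-142-3p target sites in the 3' UTR. These suppress expression in hematopoietic cells, including antigen-presenting cells, which can reduce priming against the antibody, though how much a given chimera depends on them is uncertain. HEK cells have very little miR-142, so expression there would look the same either way. A muscle- or liver-specific promoter could have given similar protection, which you'd lose with the ubiquitous CAG.

The quickest check is to align full sequences of both plasmids from ITR to ITR. Look between the stop codon and polyA for three or four short tandem repeats, which are often unannotated. Also compare the promoters and CpG content, since CAG is CpG-rich and can add TLR9 stimulation. If you find a difference, restore the original cassette. You can verify the target sites by cotransfecting a miR-142-3p mimic, which should suppress only the construct that carries them.

If the cassettes are comparable, look next at the vector lot and delivery. More endotoxin or empty capsids, a different titer assay, or a change in capsid, dose, route or immunosuppression could all matter. Compare the records, retest both lots side by side, and remake the prep if it's worse. Chance is also possible, because responses vary among outbred macaques and four animals is a small group.

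For the next attempt, I'd return to the original backbone and keep the variable regions unchanged, since mouse ones can last months in a suitable cassette without immunosuppression. Pilot it in two or three naive animals, measuring serum antibody and anti-drug antibodies every week or two for twelve weeks. A small anti-drug response near peak expression can subside unaided. If responses keep rising while serum levels collapse, consider transient rapamycin around dosing or grafting the CDRs onto rhesus frameworks. Don't count on redosing the three responders, as they now have immunity to the antibody and almost certainly the capsid. Their sera are worth banking as positive controls for your anti-drug antibody assay.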